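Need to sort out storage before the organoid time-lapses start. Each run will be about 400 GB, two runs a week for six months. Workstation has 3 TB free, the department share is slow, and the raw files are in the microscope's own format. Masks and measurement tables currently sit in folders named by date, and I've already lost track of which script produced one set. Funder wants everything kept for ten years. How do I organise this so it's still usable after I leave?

You're facing about 21 TB of raw data, and the workstation will fill in under a month. Ask research IT now for about 30 TB of managed storage, plus a second copy elsewhere, such as tape. Put both in your PI's name and get the ten-year cost agreed while the grant can pay. If that will take time, a NAS with six 12 TB drives in RAID 6 gives about 48 TB, though it still needs a backup.

Acquire locally, transfer overnight, and clear the workstation only once checksums match on both copies. Keep the originals read-only, and convert to OME-Zarr or OME-TIFF with Bio-Formats for an open version, budgeting up to double the space if you keep both. Check on a pilot run that pixel sizes and timestamps survive, and test a restore.

Give every run an ID, with raw, masks and tables subfolders, and one row in a master CSV recording cell line, treatment, imaging settings and location. Keep scripts in Git, and have each analysis write to a new folder, automatically logging its commit, parameters, inputs and software versions. Regenerate the orphaned set that way.

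Before leaving, deposit published images in the BioImage Archive and code on Zenodo. Then ask a labmate to reproduce one table using only your README, while you're still there to fill the gaps.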